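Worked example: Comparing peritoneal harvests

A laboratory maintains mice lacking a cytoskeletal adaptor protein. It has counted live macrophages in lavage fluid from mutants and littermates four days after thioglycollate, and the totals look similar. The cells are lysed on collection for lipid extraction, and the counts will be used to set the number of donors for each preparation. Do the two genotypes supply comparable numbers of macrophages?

A late count can mislead when it stands in for cell motility. The population reflects both influx and loss, so cells that enter and leave slowly could accumulate in ordinary numbers. A claim about migration would therefore require a four-hour LPS-versus-vehicle exit test and a transwell assay.

Here, however, the counts serve to plan donor numbers. The quantity of interest is how many cells can be recovered on day 4, and lavage measures exactly that. The ordinary comparison is correct.

Treat each mouse as one observation, and use absolute numbers of live F4/80-positive macrophages with eosinophils excluded. Take natural logarithms, calculate the difference between genotype means with its 95% confidence interval, and exponentiate to obtain the ratio of yields. If the interval excludes any shortfall large enough to affect planning, use the same number of donors for both genotypes. To set that number, divide the cells required by the average yield per mouse and round up, allowing for an occasional poor lavage. No additional assay is needed.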